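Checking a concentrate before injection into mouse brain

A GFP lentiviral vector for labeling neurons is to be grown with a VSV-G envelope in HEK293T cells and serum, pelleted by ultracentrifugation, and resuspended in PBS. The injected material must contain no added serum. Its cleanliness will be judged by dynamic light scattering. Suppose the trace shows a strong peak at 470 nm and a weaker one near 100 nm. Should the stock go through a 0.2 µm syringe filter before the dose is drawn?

The telling detail is that serum-grown vector has been concentrated into plain PBS, leaving little serum protein per virion. Such vector forms clusters of about 400-500 nm, and more buffer will not separate them. Filtering them out discards vector. In PBS-diluted harvest, the cost is about half the p24 capsid protein.

Leave the stock unfiltered and identify the peak in spare aliquots. Dilute them tenfold in prefiltered, calcium-free PBS, with and without 10% fetal bovine serum, keeping the pH below 7.4. Read them promptly against matching blanks, before and after 0.2 µm filtration, at fixed attenuation and measurement position. In a concentrate, expect serum to cut the large peak about twentyfold or more relative to the free-particle peak.

If the peak persists, dilute further at 10% serum, then try anti-VSV-G pull-down alongside a beads-only control before naming it. If it collapses and the signal above the serum blank survives filtration, record it as clustered vector. Since the injection cannot contain serum, omit the 0.2 µm step and handle the stock aseptically.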